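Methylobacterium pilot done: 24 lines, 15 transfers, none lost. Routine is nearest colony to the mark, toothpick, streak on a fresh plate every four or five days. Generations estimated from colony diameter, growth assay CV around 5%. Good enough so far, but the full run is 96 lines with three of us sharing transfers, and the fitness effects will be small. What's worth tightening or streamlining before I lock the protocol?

Keep the nearest colony rule, and put your effort into colony sampling, operator balance, generation counts and the assay. Lift the entire colony, vortex it in buffer until no clumps remain, and streak from that. A toothpick samples one region, and the edge can favor fast growth and the center stress survival. The effect in Methylobacterium is unknown, but three people's picking habits could bias small fitness differences.

Rotate three randomized sets of 32 lines among you so that handling never tracks lineage. Mark plates before streaking, agree that tiny colonies count, and refrigerate the previous plate as a logged backup. Fix the interval at five days, or seven if colonies stay separate and viable and you want weekends free.

Calibrate diameter by resuspending and plating about ten colonies, taking log2 of CFU per colony as generations. Repeat midway and at the end, since cell size and packing can change. Freeze the ancestor in several vials and all lines every ten transfers.

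The assay is your main limit. At 5% CV, four replicates give a 2.5% standard error per line, which is useful for the overall mean but won't resolve individual 1% effects. Run independent cultures on four days, with randomized positions and about a dozen ancestor cultures per plate, because ancestor error affects every comparison. For individual effects, use competitions against a fluorescent ancestor, with a marker control.

To save time, preprint labels and pour shared agar batches. Half plates are economical, but risk unseen cross-contamination unless neighbors carry different markers. Before locking the duration, assay the pilot endpoints together for a rough bound on decline per transfer.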